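One insert near a bacterium's replication origin can read as a duplication when digital PCR compares it with a gene near the terminus. Copying speeds taken from other species say that slow growers should escape this, but their replication is probably slow too, leaving many chromosomes partly copied.

My other reading concerned software that learns to trace blood vessels from chick membrane and eye photographs. Given fluorescent skin images, it can draw one thick vessel as a mesh and inflate the branch count, possibly because the width is unfamiliar. Both methods expect new material to have the proportions of the old.

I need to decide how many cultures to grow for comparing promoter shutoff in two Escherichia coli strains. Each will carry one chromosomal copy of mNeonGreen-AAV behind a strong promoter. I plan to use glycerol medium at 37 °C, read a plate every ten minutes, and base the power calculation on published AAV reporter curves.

My calculation also imports its scale from elsewhere, and such estimates lean toward their source. Those curves mostly describe GFP on plasmids, my equivalent of the other species or the training photographs. One gene copy supplies far less protein, so I may be budgeting for signal that won't exist. In Salmonella, AAV can erase a single-copy signal altogether, probably because the protein is destroyed before it matures. More cultures would not rescue that, and unlike the vessel images, dark wells leave nothing to recount by hand.

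Labs' results are mixed, and for E. coli this is a suspicion to test. I'll start with the nominally slow ASV tag, since mNeonGreen is unusually sensitive to tagging and can halve in about an hour even with ASV. My pilot will include an untagged reporter at the same locus and nonfluorescent cells. After confirming drug sensitivity, I'll stop translation with chloramphenicol and spectinomycin and read every ten minutes for three hours. The pilot's signal above background, decay and scatter will set the number of cultures.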